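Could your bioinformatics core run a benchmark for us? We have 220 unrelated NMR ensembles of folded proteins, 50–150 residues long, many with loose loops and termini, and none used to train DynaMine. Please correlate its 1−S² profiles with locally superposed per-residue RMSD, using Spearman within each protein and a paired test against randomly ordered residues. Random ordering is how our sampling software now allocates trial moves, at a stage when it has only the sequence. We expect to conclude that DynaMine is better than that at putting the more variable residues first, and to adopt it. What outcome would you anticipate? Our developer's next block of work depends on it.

The baseline here is undemanding. Random ordering has an expected Spearman correlation of zero, so DynaMine only needs a reasonably consistent positive association across proteins. It predicts backbone order from sequence, and 1−S² should rise in termini and in loops rich in glycine and polar residues, which is generally where NMR models diverge.

Could the two quantities be too different? Order parameters describe fast bond motion, whereas ensemble spread also reflects sparse restraints and refinement choices. That will weaken the correlation, but mobile residues tend to have fewer restraints, so I see no reason for it to vanish or reverse. Global superposition could make a rigid segment on a hinge look variable, but local superposition largely removes that problem.

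Next I wonder whether there is enough variation to rank. Uniformly rigid proteins would give mostly noise, but many of these have loose loops and ends. Training overlap is excluded, and unrelated proteins make reasonable independent units. Neighbouring residues are correlated, yet that does not inflate a paired test in which each protein contributes one difference. With 220 differences, even a modest advantage should be detectable.

Much of the gain may come from termini, which a simple rule could also identify. That would matter for a claim that DynaMine is the best predictor, but the stated claim is only that it beats the current random allocation. Predictors that need a structure are unavailable at that stage anyway.

I therefore expect, with high confidence, positive correlations in most proteins, moderate on average, with a few failures and a clearly significant advantage over random ordering. I would run the benchmark as designed and let the developer plan on adopting DynaMine.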